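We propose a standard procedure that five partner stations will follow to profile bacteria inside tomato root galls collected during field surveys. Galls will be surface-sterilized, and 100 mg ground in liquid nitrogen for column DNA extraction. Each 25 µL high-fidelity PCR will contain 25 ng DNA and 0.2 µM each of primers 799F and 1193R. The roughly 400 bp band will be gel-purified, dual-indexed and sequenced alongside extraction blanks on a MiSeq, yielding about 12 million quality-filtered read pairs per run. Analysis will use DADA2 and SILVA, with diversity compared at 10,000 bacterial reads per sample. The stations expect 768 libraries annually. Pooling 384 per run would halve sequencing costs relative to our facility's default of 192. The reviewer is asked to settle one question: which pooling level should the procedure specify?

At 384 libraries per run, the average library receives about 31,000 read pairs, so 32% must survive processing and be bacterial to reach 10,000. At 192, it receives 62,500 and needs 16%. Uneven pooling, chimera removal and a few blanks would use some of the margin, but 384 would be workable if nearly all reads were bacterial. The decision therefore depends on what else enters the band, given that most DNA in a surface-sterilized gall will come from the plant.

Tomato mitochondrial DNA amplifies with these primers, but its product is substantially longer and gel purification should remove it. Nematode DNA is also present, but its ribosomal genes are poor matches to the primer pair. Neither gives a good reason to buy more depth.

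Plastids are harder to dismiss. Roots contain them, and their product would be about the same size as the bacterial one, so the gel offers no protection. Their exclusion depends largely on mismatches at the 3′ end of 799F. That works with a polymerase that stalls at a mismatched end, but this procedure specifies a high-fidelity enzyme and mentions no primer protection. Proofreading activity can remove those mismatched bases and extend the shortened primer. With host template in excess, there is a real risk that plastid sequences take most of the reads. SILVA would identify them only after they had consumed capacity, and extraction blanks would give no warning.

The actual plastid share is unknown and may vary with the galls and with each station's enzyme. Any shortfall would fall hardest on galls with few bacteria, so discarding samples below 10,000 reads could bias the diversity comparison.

Halving the pool rescues an average library only if its bacterial share happens to lie between 16 and 32%, and nothing in the proposal places it there. Argument cannot supply that share. Limited experimental evidence indicates that tomato galls can return over 90% host reads despite these primers and gel purification, while other laboratories obtain almost none from other plants. The reason is untested, so proofreading remains only a suspect. At 10% bacterial reads, even 192 libraries would average just 6,250 useful reads each.

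The procedure should specify neither level yet. First sequence about three gall extracts by the written method, with a blank, and classify the reads. If host reads dominate, add tomato-matched blocking oligos with 3′ C3 spacers to the first PCR, directed at whichever organelles appear and starting at about 1 to 2 µM. Resequence the same extracts and check that blocking has not removed bacterial taxa.

The ceiling on libraries per run is then 1,200 multiplied by the lowest bacterial fraction under the final method. Blocking can help greatly yet still leave most gall reads as host, so the budget should allow for a figure below 192.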